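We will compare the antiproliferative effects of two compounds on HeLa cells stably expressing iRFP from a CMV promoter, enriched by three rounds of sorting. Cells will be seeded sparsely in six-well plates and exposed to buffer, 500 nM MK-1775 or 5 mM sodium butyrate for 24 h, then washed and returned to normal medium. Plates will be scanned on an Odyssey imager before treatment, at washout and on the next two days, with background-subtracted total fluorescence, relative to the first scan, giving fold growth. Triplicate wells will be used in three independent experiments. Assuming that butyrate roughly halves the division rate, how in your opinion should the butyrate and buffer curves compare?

Your scanner measures cell number multiplied by fluorescence per cell, so the curves follow proliferation only if brightness stays reasonably constant. Taking a rough HeLa doubling time of 24 hours, buffer wells should grow twofold by washout and butyrate wells about 1.4-fold. An increase in brightness of only about 40% would therefore erase the difference.

Butyrate is likely to exceed that. At 5 mM it inhibits histone deacetylases, and it is routinely used to boost expression from CMV-driven transgenes. Integrated copies often respond severalfold. Three rounds of sorting enrich for expressing cells, but do not make the promoter insensitive to chromatin acetylation. Slower division can also let protein accumulate in each cell, pushing the signal in the same direction.

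Washing will not promptly remove the effect. Acetylation reverses within hours, but iRFP is fairly stable, and protein already made may continue to mature. Dividing it among daughter cells does not reduce the total in the well. Normalising to the first scan cannot help either, because that scan precedes induction.

I would expect the butyrate curve to match or, more likely, rise above the buffer curve at washout and probably the next day, despite there being fewer cells. For illustration, a threefold increase in brightness would give about 4.2-fold apparent growth against twofold for buffer. The butyrate curve should then flatten as induction fades, and buffer may catch up, but you would still underestimate the inhibition and could wrongly rank butyrate against MK-1775. Use direct cell or nuclear counts in parallel wells at each time point for the comparison, and measure iRFP per cell by flow cytometry at washout to establish the size of the induction.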